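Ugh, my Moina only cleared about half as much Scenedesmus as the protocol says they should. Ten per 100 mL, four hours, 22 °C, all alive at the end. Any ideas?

My first bet is too much algae. Above a threshold concentration, Moina eat at a roughly fixed rate, so doubling the food halves the volume they clear. Check your starting density with a cell count, making sure you count individual Scenedesmus cells rather than colonies, and dilute if it's high.

Next, your animals may be smaller than the protocol assumes. Juveniles can easily clear half as much as adults, so measure a few and pick similarly sized females. While you're at the microscope, look for large or spiny colonies, which are harder to eat. A young culture of mostly single cells or pairs works better.

Check your vessel too. At the same volume, Moina clear less in a tall, narrow one, probably because they swim more slowly and meet less food. Match the protocol's ratio of water depth to diameter, or if it doesn't say, try a wider beaker alongside yours.

Algal growth can also hide grazing, so run in the dark with animal-free controls and mix before sampling. Give the animals half an hour to recover in the test water before adding food, since handling slows feeding.

The quickest test is to run matched adults at your current food level and at half of it, with three vessels each. If clearance rises sharply at the lower level, food saturation was the problem. If it stays low but repeatable after the other checks, your strain may simply be slower. Use that as your baseline, with twenty animals per 100 mL for a clearer signal.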